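What happens when the control does a little of the experiment's work?

Yeast given the amino acid L-serine can survive longer after they stop dividing. The mirror form, D-serine, cannot substitute as a nutrient and so looks like a safe comparison. In large amounts, however, it also lengthens survival, and nobody knows why.

Rats in glaucoma research have a suture tightened around the eye to raise its pressure. Controls wear one that only rests against the surface, yet they can develop high pressure and lose retinal cells over the following weeks, probably as the loop draws in.

In each case the comparison group has drifted towards the treated group, and the effect comes out too small.

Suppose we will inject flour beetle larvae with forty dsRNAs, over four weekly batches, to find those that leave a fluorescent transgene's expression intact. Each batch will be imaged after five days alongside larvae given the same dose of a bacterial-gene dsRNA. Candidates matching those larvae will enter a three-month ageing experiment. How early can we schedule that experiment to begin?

The date depends on when a match becomes trustworthy. The bacterial dsRNA, like D-serine or the resting suture, is presumed inactive because it lacks the intended action, which leaves other actions open. In cultured fly cells, such a control can reduce reporter expression, possibly through one short match to a host gene. Whether this one does so in beetles needs testing. If it does, three months could go to candidates that suppress the transgene equally.

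Schedule validation first. Search both control strands for 19-nucleotide matches to beetle transcripts. Include untreated larvae, buffer-injected larvae and a second, unrelated dsRNA in each batch, and compare fluorescence intensity. Begin the ageing experiment once independent batches show agreement well within your tolerance. Reserve time to replace the control and retest candidates if it alone proves low.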